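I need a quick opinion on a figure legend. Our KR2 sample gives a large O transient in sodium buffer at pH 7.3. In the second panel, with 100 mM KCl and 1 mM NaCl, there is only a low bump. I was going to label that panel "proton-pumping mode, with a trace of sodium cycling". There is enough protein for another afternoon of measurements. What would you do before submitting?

Measure a sample in 1 mM NaCl plus 100 mM N-methyl-D-glucamine chloride, matching pH and ionic strength. KR2 cannot pump this bulky cation but weakly pumps potassium, so assign any extra O signal in KCl to potassium. Near neutral pH, 1 mM sodium alone gives almost none. Other groups' findings vary, so verify this by titrating potassium at constant sodium.

Also remove "proton-pumping mode". O amplitude can change while transport does not, so that label would need support from currents recorded across a range of intracellular pH.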